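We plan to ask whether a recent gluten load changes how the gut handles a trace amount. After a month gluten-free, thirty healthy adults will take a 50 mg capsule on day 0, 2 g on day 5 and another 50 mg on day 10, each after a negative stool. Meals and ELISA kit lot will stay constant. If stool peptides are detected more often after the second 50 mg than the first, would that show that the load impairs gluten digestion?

Your two matching probes have different histories, since only one follows a treatment made of the very substance you measure. If such a treatment clears unevenly, it can drop out of sight and then contribute directly to the later measurement. The subject appears to have changed when the treatment is merely still leaving.

You would score the last capsule roughly five to eight days after the load. Leftover peptides would raise that detection rate alone, which is exactly what your hypothesis predicts, even with digestion unaltered.

The negative stool on day 10 doesn't protect you. Excretion after 2 g can pause for several days and resume a week or more after dosing, possibly because some gluten is held back in the gut. The resulting concentrations are like those from a fresh 50 mg, so those positives would be indeterminate and wouldn't demonstrate impairment.

Because a short interval is part of your question, randomise some participants to a placebo on day 10, keeping the earlier doses, negative-stool requirement and sampling identical. Their positive rate, c, estimates carryover. Convert the rate in the gluten group, q, to (q − c)/(1 − c), which assumes independence. Compare that corrected rate and its confidence interval with the rate after the first capsule, and recruit enough extra volunteers to support both groups.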